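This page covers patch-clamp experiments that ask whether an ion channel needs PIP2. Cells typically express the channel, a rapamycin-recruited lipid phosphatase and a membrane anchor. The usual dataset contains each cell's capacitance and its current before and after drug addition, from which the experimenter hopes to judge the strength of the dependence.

Compare uninduced current density with phosphatase-dead controls before trusting any after/before ratio. The unrecruited enzyme is active and can nearly abolish sensitive currents.

1. Record both anchor-containing groups without rapamycin, at matched times, to isolate basal activity.
2. Retain fluorescent cells with little current, because excluding them hides suppression.
3. Quantify the loss as 1 − (mean active pA/pF / mean dead pA/pF).
4. Report any deficit, because subsequent ratios describe only what remains.

Outcomes vary across channels and laboratories, so check each new system.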